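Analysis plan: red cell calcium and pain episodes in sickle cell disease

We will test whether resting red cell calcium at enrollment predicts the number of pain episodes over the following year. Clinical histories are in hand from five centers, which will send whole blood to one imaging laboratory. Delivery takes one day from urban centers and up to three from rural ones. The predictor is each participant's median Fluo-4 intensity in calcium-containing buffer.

The primary regression will include only blood collected in citrate-phosphate-dextrose-adenine (CPDA) and shipped at 4°C. Ambient heparin keeps plasma calcium physiological but lets cells deplete their fuel and leak, so distance from the laboratory could inflate the predictor and distort its association with pain.

Because experience across laboratories is inconsistent and sickle cells may deteriorate faster, we will first measure patient and control blood fresh and after 24, 48 and 72 hours of chilled, intermittently shaken storage. Delays qualify only where drift, calculated as stored/fresh − 1, is small beside the expected effect. Otherwise, measurement moves on site.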